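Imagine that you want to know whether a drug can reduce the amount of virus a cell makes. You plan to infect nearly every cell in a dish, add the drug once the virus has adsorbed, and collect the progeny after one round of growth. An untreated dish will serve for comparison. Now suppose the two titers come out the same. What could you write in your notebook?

You could write that this schedule left yield normal. Take enterovirus D68 in H1HeLa cells. Ammonium chloride at 20 mM, present from the end of adsorption, gives a normal final yield. Yet that dose, first added at three hours, sharply lowers titer and reduces viral RNA. Whether other systems behave this way isn't established, so check yours. Treat parallel cultures either just after adsorption or halfway through your virus's exponential rise. Leave the drug on, harvest together, and compare each with an identically handled drug-free control. Get that second comparison before you call the drug ineffective.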